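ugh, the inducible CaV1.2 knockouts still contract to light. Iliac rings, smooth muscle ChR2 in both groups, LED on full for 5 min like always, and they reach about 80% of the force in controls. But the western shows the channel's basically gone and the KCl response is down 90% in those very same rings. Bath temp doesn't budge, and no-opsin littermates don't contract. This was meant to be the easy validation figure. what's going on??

My best bet is that full light bypasses CaV1.2. Dim light contracts arteries by depolarizing them and opening L-type channels, but bright light appears to admit enough calcium through ChR2 itself for nearly full force without them. ChR2 also passes plenty of sodium, which can bring in more calcium through reverse Na/Ca exchange. No-opsin controls reveal neither route. Your western and KCl results say the knockout worked, and they also make residual CaV1.2 or T-type compensation less likely.

Check that the 80% is absolute force, since normalizing to KCl would hugely inflate the knockouts. Then try this in both genotypes:

1. Run an intensity series from about 0.01 mW/mm² at the tissue to full power, sampling densely below 0.2 and allowing about seven minutes per plateau. I'd expect the groups to separate in dim light.
2. Repeat the series with 1 µM nifedipine or nicardipine. Persistent force in bright light supports a bypass, while block in knockouts points to surviving CaV1.2.
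3. Switch briefly to calcium-free buffer with 0.5 mM EGTA. Losing the response implicates calcium entry. If it persists, test store release by pretreating with 10 µM cyclopiazonic acid.
4. If entry is required, try 1 µM SEA0400. Inhibition suggests reverse exchange, while resistance favors entry through ChR2 itself.

For the figure, use an intensity at which the blocker abolishes contraction in controls, accepting submaximal force. In aorta that means below roughly 0.1 mW/mm², which also limits alkalinization from proton flow through ChR2, but find your own iliac ceiling. Show the full light response curves alongside KCl. If no setting separates the groups, validate with KCl and the western, and report the light response as largely CaV1.2 independent.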